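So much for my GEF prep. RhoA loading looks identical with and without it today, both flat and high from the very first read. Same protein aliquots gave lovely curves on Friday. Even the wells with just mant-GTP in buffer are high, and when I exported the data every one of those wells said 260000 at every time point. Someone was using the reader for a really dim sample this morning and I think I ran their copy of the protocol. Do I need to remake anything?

No, there's no sign that you need to remake any stocks. An identical 260000 at every time point, even without protein, means the detector is saturated. The protocol for that dim sample almost certainly had the gain turned up, hiding any difference your GEF made.

Reload Friday's protocol, or copy the settings from Friday's data file. Check the optics as well as the gain, since mant needs about 360 nm excitation and 440 nm emission. Then read one well of mant-GTP in buffer, which should drop to about Friday's value and fluctuate slightly between reads.

If you can't recover the settings, use one of today's finished RhoA plus GEF wells to set the gain to about 70% of full scale, as it should be as bright as the assay gets. Keep that gain fixed throughout the run. Only if mant-GTP alone still saturates on Friday's settings would I suspect a dilution error and make a fresh working solution.

Today's curves can't be recovered, and those reactions have probably finished, so set up fresh wells from the same aliquots, provided they've stayed on ice. Run one pair with and without GEF before filling the plate, and save the protocol under your own name.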